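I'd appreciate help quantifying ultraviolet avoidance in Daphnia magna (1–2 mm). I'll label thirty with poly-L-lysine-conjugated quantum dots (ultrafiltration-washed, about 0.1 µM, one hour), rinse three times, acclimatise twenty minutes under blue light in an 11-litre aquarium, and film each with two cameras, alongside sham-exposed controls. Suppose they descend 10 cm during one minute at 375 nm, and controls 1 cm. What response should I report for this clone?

Quantum dot labelling was developed largely for cells and biomolecules, and carrying it over to a swimming animal assumes that the label sticks, adds little load and leaves the senses and limbs working. Daphnia magna suits those requirements well. Poly-L-lysine attaches to its carapace, the cuticle separates most of the label from living tissue, and the animal is enormous relative to the dots.

Weight is worth checking because Daphnia sink whenever they stop swimming. As a rough estimate, a complete layer of dots over several square millimetres weighs a few tenths of a microgram, against a body mass of hundreds of micrograms. Even allowing for buoyancy, that adds only a few per cent to the load. Cadmium or free polycation could irritate or poison them, but ultrafiltration, a short exposure and three rinses leave little opportunity for that. Provided your shams are labelled too, their 1 cm descent already includes any sinking or disturbance from the coat. To explain the other 9 cm, the label would have to act almost entirely when the ultraviolet comes on.

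The dots do absorb at 375 nm, so their glow or photochemistry could conceivably supply such a stimulus. However, they are already excited by the blue light during acclimatisation, and their emission is faint beside the illumination. Daphnia also have their own ultraviolet photoreceptors, and diving is their normal response. A descent averaging 1.7 mm per second is well within ordinary swimming speeds, so there is little reason to invoke the label.

I would report clear ultraviolet avoidance, with a net descent of about 9 cm in one minute relative to sham controls, equivalent to an average of 1.5 mm per second. Give the underlying 10 cm and 1 cm values, along with irradiance at 375 nm, starting depth, temperature and body size, since the magnitude describes this clone under those conditions.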